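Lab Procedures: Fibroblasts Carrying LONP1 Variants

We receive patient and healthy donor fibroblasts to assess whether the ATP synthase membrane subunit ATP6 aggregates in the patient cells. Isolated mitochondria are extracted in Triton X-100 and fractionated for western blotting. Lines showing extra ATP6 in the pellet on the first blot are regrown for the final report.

1. Log the first blot as reduced extractability, because gently extracted membrane proteins can sediment without being resistant aggregates.
2. Divide fresh extracts and sonicate one portion, cold and still in Triton, to free easily dispersed material. Then centrifuge both identically.
3. Confirm that a known matrix aggregate remains pelleted while SOD2 and VDAC dissolve, as sonicators vary.
4. Report ATP6's pelleted percentage for both portions, since weak assemblies may also disperse. A patient excess that outlasts sonication supports aggregation, and one that vanishes is reported as sonication-sensitive.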